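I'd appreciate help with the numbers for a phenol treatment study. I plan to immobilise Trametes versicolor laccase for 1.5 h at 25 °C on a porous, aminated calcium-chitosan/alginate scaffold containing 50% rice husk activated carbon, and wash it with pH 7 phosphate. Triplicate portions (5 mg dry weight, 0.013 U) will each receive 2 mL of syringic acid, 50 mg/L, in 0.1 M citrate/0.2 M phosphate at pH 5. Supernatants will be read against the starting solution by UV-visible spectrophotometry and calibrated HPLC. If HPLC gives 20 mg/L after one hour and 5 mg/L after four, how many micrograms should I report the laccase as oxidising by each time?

Each portion starts with 100 μg, so the obvious figures are 60 μg at one hour and 90 μg at four. However, each also contains about 2.5 mg of activated carbon. Adsorbing 90 μg would take only 36 mg/g, well within its usual capacity for phenolics, and the buffer won't prevent that. Your laccase could contribute substantially, but disappearance from the supernatant cannot separate oxidation from adsorption.

Run matched scaffolds carrying heat-inactivated laccase, solvent-extract both sets with a recovery check, and compare the total syringic acid remaining in liquid plus solid. Until then, report 60 and 90 μg as removed by the whole material. The amount oxidised cannot be determined from these readings.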